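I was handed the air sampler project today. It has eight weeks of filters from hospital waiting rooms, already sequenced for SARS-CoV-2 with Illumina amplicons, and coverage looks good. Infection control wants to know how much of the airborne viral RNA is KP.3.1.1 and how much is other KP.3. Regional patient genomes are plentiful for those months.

My instinct is to run lineage barcodes, but these are close relatives. Real KP.3 genomes carry extra mutations, possibly shared with KP.3.1.1, so that fit could misassign them despite good coverage and tight bootstraps. I'll use WEPP to place reads on the full mutation-annotated tree, select supported haplotypes and fit their proportions to the allele frequencies. Only afterward will I sum by lineage, pooling groups if indistinguishable haplotypes span them. I don't know how well this transfers to filters, so I'll first simulate known mixtures of regional genomes with our coverage pattern.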